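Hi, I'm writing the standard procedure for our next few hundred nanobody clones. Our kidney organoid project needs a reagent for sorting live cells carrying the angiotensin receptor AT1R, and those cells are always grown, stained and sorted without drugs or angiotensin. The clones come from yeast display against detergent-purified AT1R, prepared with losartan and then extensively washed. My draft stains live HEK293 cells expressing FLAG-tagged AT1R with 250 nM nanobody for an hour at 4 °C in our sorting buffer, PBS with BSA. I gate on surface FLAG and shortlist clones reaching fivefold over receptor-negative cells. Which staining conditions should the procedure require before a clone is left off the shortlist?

It helps to think about why a clone might stay dark in your stain, and then whether that reason would also make it fail in the organoid sort. We only need to rescue clones that the screen rejects unfairly.

Start with the losartan. Extensive washing should remove a reversibly bound drug, but suppose some remained and selected nanobodies that prefer the drug-bound receptor. Those clones might stain only when losartan is added. Your organoid cells never see it, so they would fail there as well. The same reasoning applies to angiotensin. Adding either ligand would cost hundreds of extra stains to recover reagents you cannot use.

Next, detergent-purified receptor exposes surfaces that a living cell hides, including its cytoplasmic face. Some clones will probably bind there and look negative. Permeabilising the cells would reveal them, but live sorting needs an accessible outer surface, so leaving them off is correct.

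A good clone could also look negative if too little receptor reached the membrane. Your surface FLAG gate handles that, and the receptor-negative comparison accounts for general stickiness. Finally, consider weak or slow binding. An hour at 250 nM is a reasonably generous opportunity, and the cold limits internalisation. A nanobody that cannot reach fivefold on cells expressing an introduced receptor, in the actual sorting buffer, is a poor prospect for organoid cells that probably carry less of it.

Require only the condition you drafted: live cells, 250 nM nanobody, one hour at 4 °C in PBS with BSA, without drugs or angiotensin. Gate on surface FLAG and leave off clones that fall below fivefold over receptor-negative cells. I am confident this is the right filter for your sorting reagent, and no additional staining condition is needed.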